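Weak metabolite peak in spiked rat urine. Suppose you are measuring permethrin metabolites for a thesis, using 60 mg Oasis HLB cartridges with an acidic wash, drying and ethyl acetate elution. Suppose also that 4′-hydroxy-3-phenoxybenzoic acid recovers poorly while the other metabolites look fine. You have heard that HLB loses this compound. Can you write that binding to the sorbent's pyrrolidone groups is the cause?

No. Under these conditions, HLB loses roughly 90% of this metabolite from urine, while 30 mg Bond Elut Plexa recovers it fully. Pyrrolidone binding belongs in your thesis as a candidate explanation, alongside water lingering in the larger bed and obstructing elution.

Check both cartridges with your rat urine, spiking three aliquots before extraction and three after elution, ahead of evaporation. Percent recovery is 100 times the first mean area divided by the second. Include every metabolite, since some compounds favor HLB. Report those recoveries, and move to Plexa if it best recovers the metabolites needing most sensitivity.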